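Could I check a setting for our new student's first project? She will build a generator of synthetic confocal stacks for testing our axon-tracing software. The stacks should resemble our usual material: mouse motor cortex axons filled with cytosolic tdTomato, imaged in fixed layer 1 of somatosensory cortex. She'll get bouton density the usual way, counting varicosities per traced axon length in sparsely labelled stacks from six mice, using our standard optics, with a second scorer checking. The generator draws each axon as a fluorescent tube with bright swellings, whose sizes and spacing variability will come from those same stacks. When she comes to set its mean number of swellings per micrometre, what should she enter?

The setting should reproduce the frequency of visible swellings along axons in the usual material. The measured density will serve unless what is counted differs from what the generator draws.

One possible difference is between varicosities and synapses. Some swellings contain mitochondria without a release site, and some synapses produce little swelling, though studies disagree on how far the two counts diverge. That would matter in an estimate of connectivity, but the generator draws bright swellings and the scorer counts bright swellings, so no conversion is needed.

Fixation can shrink tissue and cause beading, and bouton density varies with projection and target layer. Here, however, the counts come from the same kind of fixed, tdTomato-filled axons that the synthetic stacks should imitate, so those effects belong in the model. Sparse labelling makes swellings easier to assign to their parent axons and should have little effect on their spacing.

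The optics will also hide some small swellings and merge close neighbours. Raising the density to compensate might seem sensible, but the sizes and spacing variability come from the detected population in those same stacks. Any extra swellings would therefore be drawn at detectable sizes, making the synthetic axons too beaded. Using the uncorrected count keeps all three inputs consistent. Six mice and a second scorer give reasonable protection against an unusual animal or an idiosyncratic counting threshold.

None of these differences poses an appreciable risk of unrealistic stacks. She should enter the measured mean number of varicosities per micrometre of traced axon, without correction.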